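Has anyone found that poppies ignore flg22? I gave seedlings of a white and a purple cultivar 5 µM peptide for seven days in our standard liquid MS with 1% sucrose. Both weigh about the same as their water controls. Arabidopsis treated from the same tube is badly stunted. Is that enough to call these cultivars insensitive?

Repeat the treatment in liquid MS without sucrose. The usual 1% can mask growth inhibition in poppy, and because Arabidopsis responds despite the sugar, your control only shows that the peptide works. The evidence is narrow, so include 1% sucrose wells alongside, with mock and flg22 in each medium and identical handling. Weigh at least eight seedlings per group, then repeat independently. Responsive poppies should be roughly a quarter lighter than their matching controls. If inhibition appears only without sugar, report responsive cultivars with a medium-dependent phenotype.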